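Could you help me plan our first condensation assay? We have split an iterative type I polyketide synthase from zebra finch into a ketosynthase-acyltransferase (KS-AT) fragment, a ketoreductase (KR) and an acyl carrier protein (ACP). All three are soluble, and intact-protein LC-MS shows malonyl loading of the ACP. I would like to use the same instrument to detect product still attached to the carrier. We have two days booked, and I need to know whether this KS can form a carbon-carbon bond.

The usual approach is to mix the native pieces and adjust linkers and conditions until product appears. Its flaw is that an excised ACP can load normally yet give nothing with its own active KS. Include *E. coli* holo-ACP in your first run, because it can succeed where those adjustments fail. This type II carrier evolved to find separate partners, although that explanation is unproven.

1. Check phosphopantetheinylation of both carriers by LC-MS and match their holo concentrations.
2. Verify malonyl loading of each, with a no-AT control to reveal self-loading. Verify KS priming too. If needed, preload acetyl-ACP and malonyl-ACP using apo-ACP, the matching acyl-CoA and the transferase Sfp.
3. For each carrier, mix 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. Use 50 mM phosphate at pH 7.5 with 1 mM DTT and 10% glycerol.
4. Prepare controls without KS-AT and with cerulenin, both of which should suppress product. A KS cysteine-to-alanine mutant checks for contaminating host synthases.
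5. Incubate 50 µL for three hours at room temperature.
6. Look for 3-hydroxybutyryl-ACP. It has the same nominal mass as malonyl-ACP, so use high-resolution phosphopantetheine ejection to distinguish them. To confirm, release product with 0.35 M KOH at 65 °C for 20 minutes, acidify, extract with ethyl acetate, dry, silylate and run GC-MS against a 3-hydroxybutyrate standard.

Product with only the bacterial carrier shows a competent KS and implicates the excised ACP. Two blanks are inconclusive. In that case, check that the KR reduces each acetoacetyl-ACP and consider keeping the ACP tethered. Also suspect the KS fragment and try the intact enzyme.

Evidence for this rescue is limited to one bird enzyme, so let your paired reactions decide. Success establishes one condensation, leaving the native rate and final product unknown.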